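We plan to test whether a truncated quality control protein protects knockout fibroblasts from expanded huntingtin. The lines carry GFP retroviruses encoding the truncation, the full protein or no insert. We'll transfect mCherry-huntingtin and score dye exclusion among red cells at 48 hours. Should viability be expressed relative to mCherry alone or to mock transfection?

Unequal transfection efficiency is the usual worry, but scoring only red cells largely deals with that. I'd think harder about your first baseline, which makes cells do extra work. A control that causes some of the same damage as the treatment conceals that much of it. In rat glaucoma experiments, a snug sham suture can itself raise eye pressure, probably by tightening, and shrink the apparent injury.

Your sham is mCherry. If it kills only unprotected cells, their ratio rises, and a functional truncation could look no better than empty vector.

Proteostasis-deficient cells carrying a GFP vector can be killed by a tag alone, so start with mock transfection. In every line, run reagent without DNA, mCherry, normal huntingtin and expanded huntingtin, and divide each viability by the reagent-only value. Mock wells can't be gated on red, so confirm the conclusion with identical gates throughout. Switch to mCherry only if it scores near one in all three lines.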